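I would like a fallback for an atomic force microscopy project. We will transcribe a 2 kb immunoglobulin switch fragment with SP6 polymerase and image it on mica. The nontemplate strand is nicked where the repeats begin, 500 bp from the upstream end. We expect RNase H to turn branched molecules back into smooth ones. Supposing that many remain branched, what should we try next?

You would be using shape to tell whether RNA is present, in a molecule where one DNA strand can swing free. A structure can outlast whatever created it if the released strand makes new contacts that hold it in place.

Here transcription would release the repeats beyond the nick, and they might remain bunched up without any RNA. You could spend weeks increasing the RNase H dose to remove a hybrid that is already gone.

In R-loops starting at a nontemplate nick, the displaced strand often pairs with itself, apparently through simple hairpins, so digestion leaves a fork beside single-stranded template. This may depend on the sequence, so treat it as a possibility to test in your repeats.

First check that RNase H abolishes the S9.6 supershift. Next image an unnicked preparation, in which the branches should disappear on digestion. Finally, add RNase H and S1 together, using a dose of S1 that scarcely cuts nicked, untranscribed DNA, and compare with each enzyme alone on a native gel. If the template is being uncovered, the combination should increase breakage, producing a defined 500 bp piece that ends at the nick and a downstream smear shorter than 1.5 kb by about the length of the hybrids.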